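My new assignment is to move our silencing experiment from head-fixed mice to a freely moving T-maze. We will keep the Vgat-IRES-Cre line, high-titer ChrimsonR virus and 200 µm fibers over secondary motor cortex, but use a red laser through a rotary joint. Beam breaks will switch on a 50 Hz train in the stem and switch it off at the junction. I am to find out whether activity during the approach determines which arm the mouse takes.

The light goes off exactly where the turn begins, leaving no time for recovery. That matters at 50 Hz, because rapid trains leave this cortex suppressed after illumination ends. I could disturb the turn itself and report an effect on the approach.

I do not need that many pulses. With this virus, line and fiber, 10 Hz shuts down the surrounding neurons completely. I will use 2 ms pulses at 635 nm and wait at least two months from injection. The rotary joint loses light, so I will set 2 mW at the tip of the final patch cable.

Because the rig is new, I will also record with an optrode in awake mice with matching expression. I want roughly 20 trials each at 5, 10, 20 and 40 Hz, lasting one stem run, mixed with unlit trials and spaced for full recovery. Ignoring cells that light activates, I will look for spikes between pulses and depressed firing afterward. The first calls for a higher rate, and the second for a lower one. The maze gets the slowest train that shows neither.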